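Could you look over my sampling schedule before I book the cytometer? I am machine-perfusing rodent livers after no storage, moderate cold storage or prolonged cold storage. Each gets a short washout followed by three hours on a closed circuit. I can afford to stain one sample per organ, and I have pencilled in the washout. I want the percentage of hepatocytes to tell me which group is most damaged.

Sampling the washout is the natural choice, but it can reverse your two stored groups. Badly damaged livers give up intact hepatocytes later, so they may initially read several times lower than moderately damaged ones.

Spend your one stain on the circuit fluid instead. Divert the washout, run the full three hours, then mix and sample the reservoir before adding anything fresh. Report hepatocytes as a percentage of whole nucleated cells, with absolute counts. Support for this is limited, so compare groups only, and confirm that the percentage rises with aspartate aminotransferase.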